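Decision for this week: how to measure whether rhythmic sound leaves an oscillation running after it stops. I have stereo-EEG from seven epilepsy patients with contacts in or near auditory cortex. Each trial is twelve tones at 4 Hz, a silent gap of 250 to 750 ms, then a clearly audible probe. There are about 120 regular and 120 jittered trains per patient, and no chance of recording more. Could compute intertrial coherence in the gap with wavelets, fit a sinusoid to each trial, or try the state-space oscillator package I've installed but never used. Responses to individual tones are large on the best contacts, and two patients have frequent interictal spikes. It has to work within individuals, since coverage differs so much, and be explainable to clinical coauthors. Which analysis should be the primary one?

I'll make the sinusoid fit primary, fixed at 4 Hz and restricted to the silence, comparing regular with jittered trains within each patient. Wavelets at 4 Hz would smear the last tone and probe across the gap. The state-space model is harder to explain and can also mistake an evoked response for an oscillation, so it's only worth learning if frequency drift becomes the question.

I'll fit a sine, cosine and constant from 250 to 500 ms after the last tone, using trials whose probe comes later. That leaves about 60 per condition if gaps are uniform. The statistic is the difference between conditions in the length of the mean coefficient vector, tested with 5,000 label shuffles. For coauthors, it asks whether the brain keeps the beat, shown with the two average waveforms and the expected beats marked.

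Beforehand, I'll choose bipolar channels by their response to the first tone, pool them into one test per patient, exclude seizure onset contacts and reject spike trials blind to condition. Filtering will be minimal and causal so the probe can't leak backwards.

The main threat is the last tone's evoked tail. I'll check that the final intervals match between conditions, or use the closest jittered trials. Then I'll sum each contact's tone response, estimated by regression from jittered trains, at the actual tone times and run those synthetic trials through the same analysis. The real effect must exceed that prediction. Adding a known oscillation and real background noise also shows what I could have detected, which matters with no more data coming.

One cycle could still be an omission response, so I'll claim persistence only if the phase carries into a second cycle in the longest gaps. The secondary analysis tests whether the probe's high gamma response varies at 4 Hz with gap length, after allowing for recovery from adaptation. It uses every clean trial, making it my fallback where spikes leave too few long gaps.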